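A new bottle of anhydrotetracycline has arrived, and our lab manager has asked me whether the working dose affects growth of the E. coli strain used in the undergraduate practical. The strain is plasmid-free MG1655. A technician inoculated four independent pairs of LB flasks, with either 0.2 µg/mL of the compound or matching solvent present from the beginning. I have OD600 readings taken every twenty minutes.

Exposure from inoculation would worry me if these cells carried a tet-inducible vector. Even an empty one can make them grow poorly under those conditions, and I would then wait until OD600 0.5 to induce. But this strain has no plasmid, and the question concerns only the compound, so the design is fine. I'll fit ln(OD600) against time over the exponential stretch, subtract the solvent slope from the treated slope in each pair, and send back the mean difference with its confidence interval.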